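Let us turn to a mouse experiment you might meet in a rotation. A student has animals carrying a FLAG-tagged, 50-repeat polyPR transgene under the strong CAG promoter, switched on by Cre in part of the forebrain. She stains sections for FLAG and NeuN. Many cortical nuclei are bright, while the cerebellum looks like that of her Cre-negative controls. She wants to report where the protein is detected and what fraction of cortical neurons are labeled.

Can she take these pictures at face value? Yes, she can. You would hesitate if the mice made hundreds of PR repeats from an endogenous promoter. In such animals, tag and repeat stains can both miss the protein, and you would turn to shared-sequence RT-PCR and an immunoassay of denatured tissue. But look at her construct. It is short and strongly overexpressed, and it gives just the nuclear staining we expect of that form.

So she counts cells in the usual way. She takes evenly spaced sections through each region and keeps the microscope settings constant. She sets her FLAG threshold using the Cre-negative animals, identifies neurons by NeuN, and divides the number of double-positive cells by the number of NeuN-positive cells. Each mouse contributes one value per region, and a DNA counterstain lets her confirm the nuclear position.

And the cerebellum? She reports no detectable protein there, which is what a forebrain Cre predicts. Nothing in this pattern calls for a biochemical search for hidden polyPR.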